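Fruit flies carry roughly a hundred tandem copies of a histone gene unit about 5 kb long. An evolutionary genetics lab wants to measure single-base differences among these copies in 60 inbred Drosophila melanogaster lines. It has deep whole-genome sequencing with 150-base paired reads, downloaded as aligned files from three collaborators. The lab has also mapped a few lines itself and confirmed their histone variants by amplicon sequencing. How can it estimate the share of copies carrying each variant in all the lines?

Begin with the molecules. If k of N copies carry a variant and all are sampled evenly, a fraction p = k/N of reads covering that position will show it. Short reads rarely reveal their copy, so we estimate p by stacking them on one unit.

Before stacking, however, reads are mapped to the genome and extracted by location. Let a be the probability that a variant read is extracted, and b the probability for a nonvariant read. Let c be the number of foreign reads extracted at that position per true repeat read sequenced, and q the share of them showing the alternative base. The expected fraction becomes

f = (ap + cq)/(ap + b(1 − p) + c).

This reduces to p when a = b and c = 0. Unequal recovery distorts real variants, and reads from similar sequences outside the array produce a signal even when p = 0. Crucially, a, b and c are set before realignment. Running one script on three collaborators' files therefore leaves three potentially different biases, even if their aligners are supposedly equivalent. The procedure follows from this.

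1. Standardize the first mapping. Unless headers confirm the lab's validated pipeline, obtain raw reads or convert each entire name-grouped file to paired FASTQ. Remap to the whole genome with the validated aligner, version, options and reference. Skip this only if a subset processed both ways gives matching calls.

2. Extract within strict array boundaries to limit c, keeping multimapping reads to preserve a and b.

3. Realign to one unit and call fractions down to about 1%, where single-copy variants will be borderline.

4. Align the reference copies with one another and flag differing positions as possible artifacts.

5. Check some lines from each collaborator against repeat-specific amplicons. Use true positives, false positives and false negatives to compute F1 = 2TP/(2TP + FP + FN).

This approach's accuracy is known for human LPA KIV-2 and cannot be assumed in flies. It also cannot locate the copy carrying a variant.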